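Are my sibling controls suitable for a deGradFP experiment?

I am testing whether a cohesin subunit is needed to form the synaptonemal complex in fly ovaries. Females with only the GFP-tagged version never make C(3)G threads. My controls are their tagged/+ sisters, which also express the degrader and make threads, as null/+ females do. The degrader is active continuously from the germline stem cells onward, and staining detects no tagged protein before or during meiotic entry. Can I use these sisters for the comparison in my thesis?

Using induced tagged/+ sisters is common practice, and its weakness appears when a protein is destroyed after it has been built into a structure. The heterozygote then loses working subunits, and with cohesin it can show something like half the full defect even though null/+ flies are fine. In that design, it counts as a partial-loss group and you need controls with no target destruction.

Your tagged protein, however, is gone before assembly starts and stays gone. The sisters build their complexes from wild-type protein that remains intact, just as null heterozygotes do. Nothing is pulled out of the finished structure, so go ahead with your comparison.

1. Collect both classes from the same cross, and match their age and feeding.
2. Fix and stain them together, keeping the imaging settings constant.
3. Score about 30 ovarioles per genotype from several females, blind to genotype. Record whether threads are present in the same germarial region each time.
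4. Compare the proportions with threads, and show the values for each female so that readers can judge consistency.
5. Include the routine toxicity check of expressing the degrader in flies with only wild-type target protein.
6. Present your null/+ observations as the dosage check, alongside the images showing early absence of the tagged protein.

Word your conclusion in terms of formation. A complex that never appeared cannot tell you what is needed to maintain it.

If you later move to a driver that turns on after synapsis, revisit the controls. Reports of heterozygous defects after acute removal are mixed, and the supporting evidence concerns one protein in one tissue, so you would check by scoring tagged/+ females with and without that later driver.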